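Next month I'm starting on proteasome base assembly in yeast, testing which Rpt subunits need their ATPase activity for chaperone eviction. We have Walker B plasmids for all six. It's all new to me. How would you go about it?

I'd express each mutant over the wild-type gene, purify the complexes containing it, and measure which chaperones stay bound. Use inducible expression, since some Walker B mutants are lethal or very sick as the only copy.

- Start by sequencing the plasmids and making matched wild-type controls. Tag the Rpts at the N terminus, because their C-terminal tails dock into the core particle.
- Get antibodies or tagged strains for the chaperones. Hsm3 binds Rpt1, Nas6 binds Rpt3, Nas2 binds Rpt5, and Rpn14 binds Rpt6.
- Induce for about four to six hours, then lyse cold with 1 mM ATP, 5 mM magnesium chloride and 10% glycerol. Run 3.5 to 4% native gels with an LLVY-AMC overlay, and blot for base, lid, core and chaperones.
- Test eviction directly by immobilising chaperone-bound base, adding purified lid and core, and following release. Compare ATP, ATPγS, non-hydrolysable AMP-PNP and buffer without added partners.

The main trap is that a mutant which stalls assembly early also retains chaperones, so compare equivalent intermediates. Nas2 leaves before the base is complete and needs scoring separately.

If a mutant evicts normally, conclude only that repeated turnover by that subunit appears unnecessary. Until tested, it might still split one ATP, which could be enough. Eviction with AMP-PNP would suggest that binding suffices, although failure is ambiguous because analogues can mimic ATP poorly.

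If toxicity limits your yield, make recombinant base in E. coli. For viable mutants, plasmid shuffling removes wild-type competition. Spend your first week on native gels of wild type and chaperone deletions, which will teach you the bands.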